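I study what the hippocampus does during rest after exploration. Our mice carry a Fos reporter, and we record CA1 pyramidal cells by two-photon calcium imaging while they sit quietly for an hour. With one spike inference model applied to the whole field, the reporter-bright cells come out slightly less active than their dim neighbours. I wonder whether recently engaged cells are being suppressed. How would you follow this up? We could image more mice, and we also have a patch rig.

Start at the patch rig, since more imaging would only tighten the interval around a probably biased estimate. Given identical spikes in slices, Fos-induced CA1 pyramidal neurons brighten less than uninduced ones. Your small deficit could thus reflect lower, equal or higher firing. Even a tie would point to extra spikes or altered patterning in the bright cells.

1. Prepare slices with your usual indicator and delivery method. The effect rests on sparse evidence from one reporter line, so it needs checking in yours.
2. Image adjacent bright and dim cells while evoking counted single spikes and bursts in current clamp.
3. Compare peak, area and decay at each count. Expect decay and electrical properties to look alike even when signal size differs.
4. Compute g as the bright-to-dim ratio of ΔF/F area per spike.
5. Provided area grows about linearly with count, divide the resting bright-to-dim ratio of area per second by g. Carry through the uncertainty between animals.

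A hypothetical ratio of 0.9 with g = 0.75 becomes 1.2, which would reverse your conclusion. Suppression is supported only if the ratio falls convincingly below g.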